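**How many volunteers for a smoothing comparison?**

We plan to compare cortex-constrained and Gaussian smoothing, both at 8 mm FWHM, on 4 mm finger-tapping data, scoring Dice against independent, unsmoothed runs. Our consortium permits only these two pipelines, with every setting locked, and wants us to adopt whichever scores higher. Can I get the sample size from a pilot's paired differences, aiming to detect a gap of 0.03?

**Best answer**

This resembles a familiar trap, in which rivals differ in an incidental way that also moves their scores. At equal FWHM, constrained smoothing averages fewer voxels, particularly coarse ones, and can win just by doing less. Someone claiming an anatomical benefit would need a noise-matched Gaussian and an unsmoothed baseline.

But the mistake requires attributing the win to something. Your pipelines are locked, and you only need to know which scores higher. Lighter averaging may well be the reason, but it comes with the pipeline that you would adopt.

So use the ordinary paired calculation. Take the standard deviation, s, of the pilot's within-person Dice differences. For 80% power at a two-sided 5% level, you need about 8(s/0.03)² volunteers, plus a few if that number is small. Run both pipelines as supplied and adopt the winner.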